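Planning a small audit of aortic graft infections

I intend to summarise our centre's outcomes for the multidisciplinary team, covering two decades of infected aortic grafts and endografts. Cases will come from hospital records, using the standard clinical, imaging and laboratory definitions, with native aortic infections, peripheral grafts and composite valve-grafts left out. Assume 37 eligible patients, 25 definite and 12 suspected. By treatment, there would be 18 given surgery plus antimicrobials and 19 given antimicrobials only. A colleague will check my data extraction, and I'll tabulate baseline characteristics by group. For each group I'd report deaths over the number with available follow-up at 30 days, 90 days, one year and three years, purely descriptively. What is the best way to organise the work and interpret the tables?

The 12 suspected cases could distort mortality if some were uninfected and clustered in one group. For illustration, four uninfected survivors among the 19 medically treated patients would turn six deaths in 15 (40%) into six in 19 (32%). That shift is modest beside uncertainty of roughly 20 percentage points either way. Suspected infection also belongs in an audit of the centre's actual caseload, so a supplementary definite-only table is sufficient.

Treatment selection matters more. Antimicrobials alone may be chosen for frail patients or mild disease, while surgery may reflect fitness or an emergency such as a fistula. Surgical patients must also survive until their operation. These effects could explain an entire mortality difference, but they do not invalidate a descriptive summary.

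The plan can therefore proceed. Define the groups before extraction, start follow-up at diagnosis for everyone, and record dates of surgery, death and last contact. Present a case-selection flow chart, then a baseline table covering age, comorbidity, graft type, fistula, organisms, diagnostic certainty, era, time to surgery and reasons for not operating. At each time point, give cumulative deaths over patients with known status, restricted to those diagnosed long enough ago, and list the numbers lost. Interpret the tables as what happened to patients selected for each approach, noting that one death moves a group's figure by at least five points and that differences do not establish which treatment is better.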